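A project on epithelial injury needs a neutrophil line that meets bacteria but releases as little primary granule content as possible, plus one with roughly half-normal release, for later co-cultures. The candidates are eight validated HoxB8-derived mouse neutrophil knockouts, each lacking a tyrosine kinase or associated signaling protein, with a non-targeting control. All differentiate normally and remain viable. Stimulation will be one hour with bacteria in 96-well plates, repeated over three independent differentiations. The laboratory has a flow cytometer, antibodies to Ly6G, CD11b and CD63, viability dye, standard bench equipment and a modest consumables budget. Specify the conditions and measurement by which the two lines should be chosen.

With those antibodies on the shelf, the tempting screen is surface CD63 on live Ly6G-positive cells. But CD63 reports granule membrane at the cell surface, whereas your epithelium will encounter granule contents in the medium. With bacteria, the two can diverge: granules fuse with phagosomes, contents escape from unsealed cups, and surface membrane is taken back in. Tyrosine kinase pathways control both engulfment and membrane traffic, so the mismatch could vary by knockout. Half-normal CD63 need not mean half-normal release, and CD11b mainly reflects other compartments.

It is better to measure cargo in the supernatant. Elastase or peroxidase activity would be cheap, but serum inhibitors and bacterial products can distort either. A mouse myeloperoxidase ELISA largely avoids that, and nine lines in duplicate need only about one plate per differentiation. Normal differentiation doesn't guarantee equal granule stores, so total content helps interpret the result, although the absolute amount released is what the epithelium will experience.

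I would use 100,000 cells per well in the intended co-culture medium, with the same bacterial strain and opsonization planned for those experiments. Use ten bacteria per cell unless the co-culture dictates otherwise, spin them together gently so contact doesn't depend on migration, and incubate for one hour at 37°C. Leave out cytochalasin, which would artificially favor external release. Give each line stimulated, unstimulated and detergent-lysed wells, include a bacteria-only blank, then chill and collect cleared supernatants.

Two things could still mislead you. Cells that are healthy at rest may rupture with bacteria, so run the viability dye on the stimulated pellets and exclude lines with excess death. A low releaser might also fail to engage bacteria, so label the bacteria fluorescently and, in that same flow run, exclude lines with markedly reduced association.

Among the remaining lines, choose by bacteria-induced extracellular myeloperoxidase per cell, relative to the non-targeting control within each differentiation. Take the consistently lowest line without elevated basal release, and the one that stays nearest 50% across all three differentiations.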